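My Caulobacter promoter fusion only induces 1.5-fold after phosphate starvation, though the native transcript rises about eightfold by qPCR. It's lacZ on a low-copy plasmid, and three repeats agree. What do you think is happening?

My best bet is that the promoter is inducing properly and LacZ is understating it. Beta-galactosidase is stable, so enzyme made before the shift stays in the cells, while starved cells make new protein slowly. For example, if total protein increases by only 10% after induction, an eightfold rise in relative synthesis gives only about 1.6-fold higher specific activity.

The quickest test is to run qPCR for lacZ and the native gene on the same RNA from the fusion strain, before and after starvation, using a no-RT control to catch plasmid DNA. Assay enzyme activity alongside, including an empty vector strain in both conditions.

- If lacZ mRNA rises about eightfold, the fragment works and the limitation is enzyme accumulation. Sample at 0, 2, 4 and 8 hours and overnight, or grow cells in defined medium with limiting phosphate so that they induce while still making protein.
- If lacZ mRNA starts high and barely rises, basal expression is compressing the ratio. Check the empty vector first: readings of 200 and 300 units over a true background of 185 would represent nearly eightfold induction. Inserts can change the background, so confirm a correction that large with a promoter-inactivated version of your fragment. An upstream terminator reduces vector readthrough. If the vector is quiet, extra promoter copies may be escaping repression, which single-copy integration should fix.
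- If lacZ mRNA starts low and stays low, the fragment probably lacks a PhoB site or the regulated promoter. Extend it to 400 to 500 bp upstream, and check whether the gene is transcribed from further up an operon. If the native transcript also stops responding in this strain, check the starvation conditions and suspect regulator titration.

If a longer, integrated fusion still fails, map the starvation-induced start by 5' RACE and compare transcript decay after rifampicin, since the native rise could reflect RNA stabilization.

For the next run, wash twice in phosphate-free medium and include a pstC fusion as a positive control. Normalize to total protein too, because starved Caulobacter elongates and makes long stalks, which can make OD misleading.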